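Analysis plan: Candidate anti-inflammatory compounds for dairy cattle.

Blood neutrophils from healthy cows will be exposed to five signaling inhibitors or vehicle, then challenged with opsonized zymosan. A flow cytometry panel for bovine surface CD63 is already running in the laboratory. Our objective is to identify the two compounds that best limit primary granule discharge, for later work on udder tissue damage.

The primary endpoint will be secreted myeloperoxidase (MPO), measured in supernatants with a bovine-compatible ELISA. CD63 will be secondary because other vesicles also deliver it to the surface. Depending on the pathway targeted, roughly half the staining can survive a complete block of MPO release, so a CD63 ranking could discard our best compound. That evidence is limited and comes from mouse cells, so we will compare both endpoints in cattle.

Every compound and vehicle will have matched wells with and without zymosan. Interfering with kinases can reduce resting CD63, and a common baseline would credit that reduction as efficacy.

For each cow and endpoint, the response is the challenged value minus the matching unchallenged value. Percent inhibition is 100 × (1 − compound response / vehicle response).

Selection will follow mean MPO inhibition from at least three independent preparations, with a pilot setting the final number. Compounds separated only by noise will tie. We will exclude cytotoxic compounds, check whether zymosan uptake is impaired, and measure elastase where the endpoints diverge.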